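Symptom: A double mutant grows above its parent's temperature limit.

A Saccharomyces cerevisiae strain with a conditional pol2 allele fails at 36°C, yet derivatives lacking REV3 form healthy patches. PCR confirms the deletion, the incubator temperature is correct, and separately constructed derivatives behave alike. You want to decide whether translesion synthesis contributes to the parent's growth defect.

Possible cause: The derivatives may have recovered their Pol2 protein. Mutagenic alleles can supply their own suppressors, which may spread even at permissive temperature. How often this happens is unknown, and separate constructions can both be affected.

First check: Take the exact derivatives you patched, plus the parent and wild type, from permissive growth to 36°C. Once the parent's Pol2 has been depleted, prepare extracts and probe for Pol2 and a loading control.

If Pol2 is restored: Record the rescue as associated with increased Pol2, and draw no conclusion about translesion synthesis. To learn whether the deletion or a second mutation is responsible, sequence pol2, backcross and put REV3 back.

If Pol2 remains depleted: Test a REV7 deletion and fresh tetrads, blotting any rare survivors. Accept a pathway role when the deletions agree, growth cosegregates with loss of REV3, and complementation removes the benefit. A faint band alone leaves bypass suppressors possible.

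If the parent retains Pol2: The protein may be stable but inactive, so use the genetic tests.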